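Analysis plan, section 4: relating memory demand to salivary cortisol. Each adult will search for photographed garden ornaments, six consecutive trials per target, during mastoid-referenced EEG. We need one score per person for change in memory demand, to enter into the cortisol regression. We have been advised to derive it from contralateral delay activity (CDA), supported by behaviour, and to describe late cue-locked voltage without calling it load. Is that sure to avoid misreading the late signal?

Yes, because this approach holds whatever generates that signal. With repeated photograph cues, adults' voltage at 475–700 ms becomes less negative while response times, errors and CDA fall. Scoring the rise as added demand would give the regression a misleading predictor.

We will inspect polarity and scalp maps, score the N2 and N400 separately, and report the late rise as a voltage change. The cortisol model will use the drop in CDA amplitude (PO7/8 and P7/8, 300–1000 ms) from presentation 1 to presentations 5–6, interpreted alongside speed and accuracy.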